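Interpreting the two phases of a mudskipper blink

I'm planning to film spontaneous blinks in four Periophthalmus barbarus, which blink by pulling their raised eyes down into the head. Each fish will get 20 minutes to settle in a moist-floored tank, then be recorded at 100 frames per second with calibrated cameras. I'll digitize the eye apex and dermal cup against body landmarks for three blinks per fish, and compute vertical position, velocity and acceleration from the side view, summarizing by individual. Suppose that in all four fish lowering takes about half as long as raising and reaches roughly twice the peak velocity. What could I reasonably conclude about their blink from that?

You could conclude that spontaneous blinks in these fish are consistently asymmetric, with rapid lowering and slower raising. That fits active muscular retraction followed by a gentler, possibly elastic return, although motion alone cannot establish that raising is passive.

Could ignoring sideways or fore-aft movement create the difference? It would make total speeds somewhat higher than your vertical values, but the eye moves mainly down and up, and retracing a similar path affects both phases alike. The durations also barely depend on viewing direction. At 100 frames per second, phases lasting roughly tenths of a second are well resolved. Report the values as vertical velocities, with four fish as your sample size.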